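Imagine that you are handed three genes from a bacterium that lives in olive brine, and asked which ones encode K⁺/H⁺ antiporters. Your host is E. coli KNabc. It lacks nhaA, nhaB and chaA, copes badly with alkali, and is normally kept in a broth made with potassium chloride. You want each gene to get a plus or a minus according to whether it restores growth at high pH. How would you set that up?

Most of you would keep the potassium chloride, since potassium is the substrate. But at the usual 87 mM, your negative controls grow at pH 8.0. You might then reach for pH 8.5, and the negatives would indeed stop, but a real antiporter can stop with them.

So hold the pH at 8.0 and drop the salt. Write this down: 1.0% tryptone, 0.5% yeast extract, 100 mM HEPES–Tris, and no added KCl or NaCl. Raise your inoculum at pH 7.0 without KCl to an OD600 of 1.0, dilute it a hundredfold, and give it 24 hours at 37 °C.

What goes alongside? You need empty vector, Halomonas alkaliphila NhaD, which moves sodium but not potassium, and RDD, which moves both. Expect all three to grow at neutrality and RDD alone at pH 8.0.

A minus means only that the gene didn't rescue, since potassium-only, low-affinity or poorly expressed antiporters may escape you. A plus could reflect trace sodium, so take each plus into everted vesicles and measure antiport with sodium-free KCl.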